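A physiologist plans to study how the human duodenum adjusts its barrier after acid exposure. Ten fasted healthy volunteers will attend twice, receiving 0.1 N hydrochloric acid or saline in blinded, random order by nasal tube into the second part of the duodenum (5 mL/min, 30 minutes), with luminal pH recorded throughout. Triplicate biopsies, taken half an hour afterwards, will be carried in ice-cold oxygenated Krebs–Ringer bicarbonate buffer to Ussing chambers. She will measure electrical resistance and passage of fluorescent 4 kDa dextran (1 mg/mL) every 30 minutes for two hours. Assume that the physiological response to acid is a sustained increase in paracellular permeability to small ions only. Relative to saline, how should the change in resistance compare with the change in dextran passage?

Resistance should be lower after acid than after saline, while dextran passage should be essentially the same on both visits.

The two measurements probe different routes. Electrical resistance reflects how easily small ions, chiefly sodium and chloride, cross the tissue. In a leaky epithelium such as the duodenum, much of that current passes between cells, through claudin pores in the tight junctions. Making this route more permeable raises conductance and lowers resistance. Because the response is sustained, the difference should still be present when the biopsies are mounted and should persist during the recording.

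A 4 kDa dextran molecule is roughly 3 nm across, whereas these pores are less than about 1 nm wide. It crosses mainly through the separate leak pathway or through gaps in the epithelium. Dextran will therefore accumulate gradually on the serosal side in both conditions, at similar rates.

A chemical burn would change this prediction, since lost cells would let both ions and dextran through. However, the infusion delivers 150 mL containing 15 mmol of acid over half an hour. Its concentration is similar to that of gastric juice, and its delivery rate is roughly that of a maximally stimulated stomach. This is a strong but brief challenge of the kind the duodenum is equipped to handle. The acid is diluted and neutralised by mucosal, pancreatic and biliary bicarbonate, and the surface is protected by mucus. Injury extensive enough to dominate the measurements is unlikely in healthy volunteers. Any leak from cutting and mounting the biopsies is common to both visits.

Comparing each volunteer's triplicate means should thus give an acid-to-saline ratio below one for resistance and close to one for dextran flux, indicating a size-selective increase in permeability.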